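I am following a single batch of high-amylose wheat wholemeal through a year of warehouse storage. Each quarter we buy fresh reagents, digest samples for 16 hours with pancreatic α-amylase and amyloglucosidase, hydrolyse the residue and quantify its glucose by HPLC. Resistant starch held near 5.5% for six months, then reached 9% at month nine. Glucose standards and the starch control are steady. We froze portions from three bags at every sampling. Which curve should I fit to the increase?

Before fitting anything, check whether the α-amylase lot changed at month nine. That alone can move a wholemeal result about twofold while control starch stays put. HPLC measures what the digestion leaves behind, so good calibration cannot rule this out.

Thaw portions from every date and assay all three bags together with one recorded lot, correcting for moisture. Include normal and high-amylose reference wholemeals. Then repeat with a second lot, leaving the other reagents unchanged.

Within each lot, calculate ln(month-nine result / starting result) for each bag, and exponentiate the mean and its confidence limits. Lot effects differ between flours, so do not assume that fresh and aged flour share a correction factor. If both lots show the rise, fit each separately. If they disagree, report both and claim only what they share. Testing purified starch with both can help locate the cause, since agreement there points to the flour matrix.

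Little is known about how often lots differ, so reserve enough enzyme for month twelve as well.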